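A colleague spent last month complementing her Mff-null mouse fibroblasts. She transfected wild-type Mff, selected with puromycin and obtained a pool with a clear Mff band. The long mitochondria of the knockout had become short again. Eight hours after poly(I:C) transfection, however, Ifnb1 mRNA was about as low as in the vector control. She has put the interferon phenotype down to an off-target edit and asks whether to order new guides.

New guides are premature, because neither of her checks shows that she restored the form of Mff needed for signaling. In a selected line, wild-type Mff can be excessively phosphorylated on serine 146, an AMPK target. That form divides mitochondria but supports MAVS clustering poorly, which could explain everything she saw.

She should first blot the pool and parental cells for phosphorylated and total Mff and compare the ratios. Two hours with 2 mM AICAR or 20 µM compound C will supply high and low references.

Next, she should lipofect the knockout with about 1.25 µg of wild-type plasmid per well of a six-well plate and omit selection, including matched empty-vector and unstimulated controls. About a day later, she should transfect well-fed cells with 1 µg/mL low-molecular-weight poly(I:C) and harvest at eight hours. Induction above the vector knockout, together with punctate MAVS, indicates rescue. Stable S146A also rescues, although it largely bypasses AMPK control.

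This explanation rests on limited evidence, so her own blot and transient rescue should decide whether the clone deserves suspicion.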